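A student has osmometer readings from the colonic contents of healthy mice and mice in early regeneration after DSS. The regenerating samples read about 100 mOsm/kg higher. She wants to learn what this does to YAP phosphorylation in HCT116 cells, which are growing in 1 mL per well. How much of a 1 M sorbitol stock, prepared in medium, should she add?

The rise is only half what the lowest customary dose, 0.2 M, delivers. Osmolality counts dissolved particles, and sorbitol does not dissociate, so 100 mOsm/kg corresponds to approximately 0.1 M. Solving v/(1000 + v) = 0.1 gives 111 µL. After 20 minutes, this should lower YAP phosphorylation via OXSR1, apparently without NLK, favoring target gene expression. She cannot extrapolate downward from 0.2 M or more, because there LATS activation raises phosphorylation. Since other laboratories' results are inconsistent, she should verify the reversal with a series from 0 to 0.4 M.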